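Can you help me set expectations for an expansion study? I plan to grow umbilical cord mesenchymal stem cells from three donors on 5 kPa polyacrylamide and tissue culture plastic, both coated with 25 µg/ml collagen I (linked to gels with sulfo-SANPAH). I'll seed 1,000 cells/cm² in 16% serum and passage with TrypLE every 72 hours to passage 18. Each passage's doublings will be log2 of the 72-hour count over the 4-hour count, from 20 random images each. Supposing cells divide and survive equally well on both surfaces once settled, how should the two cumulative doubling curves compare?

The first thing I would consider is attachment, since collagen linked to a soft gel and collagen adsorbed to plastic need not capture cells equally. If you divided by the number seeded, 80% versus 60% attachment would create about 0.4 apparent doublings per passage, or roughly seven over the study. Your denominator, however, is the number present at four hours on each surface. Cells that fail to attach are absent from both counts, so attachment efficiency cancels, provided you exclude floaters.

That leaves the question of whether four hours is a fair baseline. If an extra tenth of the cells settled late on one surface, it would gain about 0.14 doublings per passage, or roughly 2.5 overall. These cells normally attach to collagen in serum within an hour or two, and few will have divided by four hours, so a persistent difference that large is unlikely. Rinsing gently before the first count removes late settlers. Remember to count attached cells on the gel even if they are less spread.

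Crowding could also separate the curves if the larger cells on plastic ran out of room first. Starting at 1,000 cells/cm², three or four doublings gives only 8,000 to 16,000 cells/cm², which is generally still subconfluent, so this should matter little.

Under your assumption, the two curves should essentially overlap within each donor, rising together and flattening together if the cultures age. Sparse four-hour images will add some noise: with a few hundred cells counted each time, I would roughly expect a chance gap of under one doubling by passage 18, in either direction. Better attachment could give you a larger harvest from one surface, but it would not raise that surface's curve as you calculate it.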